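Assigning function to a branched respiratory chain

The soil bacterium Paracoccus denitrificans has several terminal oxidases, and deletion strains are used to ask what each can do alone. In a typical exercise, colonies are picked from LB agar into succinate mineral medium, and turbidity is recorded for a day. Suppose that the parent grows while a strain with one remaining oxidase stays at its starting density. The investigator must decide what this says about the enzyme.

The flat curve is ambiguous, because the cells went from rich to defined nutrients and from solid to liquid at once. Such a transfer can stop a capable strain. Bordetella bronchiseptica retaining only the oxidase Cta1 does not start in defined broth from blood agar, but grows at nearly the normal rate after passage on a solid version of that broth. The mechanism is unknown, and this qualitative evidence from one strain makes the passage only something to test in Paracoccus.

Solidify the succinate medium, including all supplements, with about 1.5% agar. Restreak mutant and parent on it once, and wait for pickable colonies. Then inoculate liquid medium at equal density from both mineral and LB plates, using three independent cultures for each strain and route. Follow viable counts as well as turbidity, which can conceal cell death.

Failure by both routes supports a real defect in this broth. Growth only from mineral agar points to culture history. In that case, sequence the recovered culture against its original stock to check for suppressors, and start all strains from mineral agar in later comparisons.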